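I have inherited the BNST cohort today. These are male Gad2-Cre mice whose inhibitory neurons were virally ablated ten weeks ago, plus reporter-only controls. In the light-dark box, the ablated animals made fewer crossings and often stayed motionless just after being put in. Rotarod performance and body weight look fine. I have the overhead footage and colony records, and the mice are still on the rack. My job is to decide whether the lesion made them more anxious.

I should retest both groups with synchronized video-EEG running through the transfer and the test. This ablation can cause epilepsy within two months, and an unfamiliar box may set off seizures. Both a seizure and the suppression afterward would cut crossings, and a good rotarod score excludes neither.

I will use frontal and parietal screws with a cerebellar reference, sample at 1 kHz, and collect several home-cage days first. Those traces and the controls will set my thresholds. They will also help me check the novelty trigger, for which evidence is slim.

For every still bout, I will look for spikes or large discharges followed by flattening. Then I will report seizure incidence and crossings per minute with and without ictal and postictal time, letting EEG recovery close each window.

Today I can Racine-score the coded footage and search the records for unexplained deaths. A remaining deficit could still come from chronic epilepsy, and a brief negative recording could miss sporadic or deep events. For now I will write that ablation reduced crossings, possibly through seizures.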